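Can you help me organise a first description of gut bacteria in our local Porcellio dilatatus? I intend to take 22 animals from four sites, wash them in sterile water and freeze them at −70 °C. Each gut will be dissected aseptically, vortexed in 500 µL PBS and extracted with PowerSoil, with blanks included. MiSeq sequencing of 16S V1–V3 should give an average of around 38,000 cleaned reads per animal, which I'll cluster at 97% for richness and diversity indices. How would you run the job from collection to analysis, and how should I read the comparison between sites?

Differences between sites that exceed the variation among animals should reflect different gut communities. Collect five or six animals per site, freeze promptly, and randomise sites across extraction batches. Remove chimeras, plastid reads and contaminants identified from blanks, then cluster. Compare richness and Shannon diversity by Kruskal–Wallis tests, and composition by Bray–Curtis PERMANOVA with a dispersion check.

Uneven depth could undo this if richness merely followed read count. However, 38,000 reads samples a taxon at 0.01% about four times on average, so only the rarest are missed. Plot rarefaction curves and subsample to a common depth, and the comparison holds as a first description of those four populations.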